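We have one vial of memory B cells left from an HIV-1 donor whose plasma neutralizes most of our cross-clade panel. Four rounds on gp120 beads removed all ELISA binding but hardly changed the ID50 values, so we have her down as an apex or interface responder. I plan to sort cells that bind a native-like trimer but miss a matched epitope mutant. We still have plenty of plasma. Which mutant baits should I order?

Test her plasma against N332-supersite glycan knockouts before ordering any bait. Perhaps half of broad plasmas that depend on this site are poorly depleted by monomeric gp120, and your negative ELISA shows only that binders to that preparation are gone. If hers is such a plasma, the cells you want could bind both your trimer and an apex mutant, and your gate would discard them.

Use single and double knockouts, since the antibodies can switch to neighboring glycans. Divide each parent pseudovirus ID50 by its mutant ID50, and look for losses above twofold in at least four backgrounds, preferably across subtypes. Alongside these, test apex positions 160, 166, 169 and 171, adding interface mutants if activity stays unexplained. Base the bait on the site with the strongest median loss and the most viruses affected. If the map is mixed or undefined, collect all trimer binders.

Labs differ on how often N332 activity resists adsorption, so compare both assays in your donors. Only the isolated antibodies will prove the epitope.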